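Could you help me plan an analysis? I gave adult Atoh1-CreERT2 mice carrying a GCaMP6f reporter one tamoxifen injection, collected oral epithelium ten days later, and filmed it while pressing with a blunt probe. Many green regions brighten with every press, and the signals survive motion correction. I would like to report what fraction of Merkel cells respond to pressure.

First find out what the green cells are. In adult oral epithelium, this driver can label mostly non-Merkel cells, which also respond to compression. Their calcium signals are real, so motion correction leaves them intact.

Stain whole mounts from each region for GFP and the Merkel marker keratin 8 (K8). Divide double-positive cells by all GFP-positive cells, using areas if borders are unclear. This specificity could be as low as a tenth. The evidence on this driver is limited, so keep your cross if nearly all its label proves K8-positive.

Otherwise, switch to VGLUT3-Cre and repeat the stain. Extra tamoxifen is unlikely to improve specificity. Outline individual cell bodies about 9–12 µm wide, rejecting irregular patches and, in gingiva, any cells outside clusters. Subtract background and calculate (F − F0)/F0, where F0 is baseline fluorescence. Among cells that respond to 75 mM KCl, report the fraction that also respond to pressure.

Describe your existing movies as responses of labeled epithelial cells, except where you can confirm K8 in the individual responder.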